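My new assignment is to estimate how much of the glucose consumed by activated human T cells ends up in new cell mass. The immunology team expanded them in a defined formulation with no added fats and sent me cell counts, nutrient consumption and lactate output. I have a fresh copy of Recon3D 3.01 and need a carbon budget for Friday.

I should connect real acyl-CoAs to the model's generic acyl groups before simulating. Otherwise, closing sinks blocks phospholipids and growth, while the default triglyceride source adds false carbon to my budget.

With sinks and demands shut and only medium and oxygen entering, I will add cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, then let Rtotal-CoA interconvert with Rtotal2-CoA and Rtotal3-CoA. Each donor must be synthesisable, which excludes linoleoyl-CoA. I will check that growth works and that zero uptake yields no ATP or carbon. Equal proportions remain my assumption.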